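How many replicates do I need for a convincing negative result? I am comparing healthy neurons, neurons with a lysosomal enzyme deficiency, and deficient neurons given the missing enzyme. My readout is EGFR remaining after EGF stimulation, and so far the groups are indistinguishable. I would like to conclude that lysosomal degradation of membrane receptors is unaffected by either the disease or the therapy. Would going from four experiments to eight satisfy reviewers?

Your conclusion says "membrane receptors," but every blot follows the same one. Eight experiments would sharpen your estimate for EGFR and leave all other routes unexamined.

That matters because these defects can be selective for cargo. In mucopolysaccharidosis VII, neurons may dispose of EGFR normally yet need replacement enzyme to degrade the coxsackievirus and adenovirus receptor (CAR), whose uptake relies on rafts. Support for this is limited, and your disease may differ, so test it directly.

Stay with differentiated neurons, as progenitors can hide the problem, and add CAR wells to each group. Bind recombinant canine adenovirus type 2 fiber knob (200 ng/mL, 15 minutes, 4°C), then warm to 37°C in ligand-free medium. Collect at 0, 30 and 120 minutes, modifying the conditions if healthy cells show little loss. Report CAR/actin as a percentage of its starting value, next to your EGFR curves.

Should CAR persist, surface labeling and LAMP1 co-staining will help locate the holdup. Without a second receptor, limit your conclusion to "EGFR degradation is preserved."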